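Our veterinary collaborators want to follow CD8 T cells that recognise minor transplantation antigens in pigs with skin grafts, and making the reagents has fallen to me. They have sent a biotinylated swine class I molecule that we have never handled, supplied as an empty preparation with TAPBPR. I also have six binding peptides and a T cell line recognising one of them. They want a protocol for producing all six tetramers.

The staining signal arises once peptide fills the groove, TAPBPR leaves and T cell receptors bind the finished complex. Because TAPBPR holds the groove open, even good peptides can be slow to displace it. Mouse H-2Dd retains it after an hour and stains less efficiently, whereas HLA-A*02:01 can release it in that time. I cannot predict which this pig molecule resembles.

First I will confirm by size exclusion that the empty molecule binds TAPBPR. I will then incubate its tetramers overnight at 4 °C with ten moles of peptide per mole of monomer. Next come an hour's block with tenfold excess biotin at room temperature and separate washes with about 1,000 volumes of PBS on 100 kDa filters.

Filtering removes only released chaperone, so I need SDS-PAGE against a no-peptide sample. A surviving 45–50 kDa TAPBPR band means loading longer, checking peptide binding and rewashing. Finally, I will titrate on the line alongside refolded and irrelevant-peptide tetramers. I will shorten loading only if a time course shows complete loss of that band.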